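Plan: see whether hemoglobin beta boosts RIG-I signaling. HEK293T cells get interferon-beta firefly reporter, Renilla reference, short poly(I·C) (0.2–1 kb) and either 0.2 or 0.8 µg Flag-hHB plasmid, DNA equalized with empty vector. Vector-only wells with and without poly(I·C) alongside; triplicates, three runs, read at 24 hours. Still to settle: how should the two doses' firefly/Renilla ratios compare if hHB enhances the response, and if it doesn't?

I notice that hHB is only tested together with poly(I·C), so any reporter activation by the construct alone would look like enhancement. How large is that likely to be? Total DNA is equalized, and HEK293T cells have little functional cGAS–STING signaling, so ordinary plasmid DNA is a weak interferon stimulus. Hemoglobin beta is also not a signaling adaptor like MAVS, which fires the pathway when overexpressed. The interferon-beta promoter has low basal activity, and to mimic a convincing boost, hHB would have to generate a sizable fraction of the stimulated signal by itself. As a rough illustration, if poly(I·C) gives twentyfold induction, even doubling the basal signal adds only 5%. I think this is an unlikely explanation for a clear increase, although wells with 0.8 µg hHB and no stimulus would confirm that cheaply.

I also consider whether the stimulus leaves an enhancement visible. Short poly(I·C) favors RIG-I when transfected into the cytoplasm, which is how I read this plan, and these cells have little TLR3 to offer a competing route. A saturated reporter could hide a boost, but their modest endogenous RIG-I generally leaves room for more signal. The vector-only wells with and without poly(I·C) will show whether stimulation worked.

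If hHB enhances the response, I expect the firefly/Renilla ratio to be highest with 0.8 µg, intermediate with 0.2 µg and lower with stimulated vector alone, with all three above the unstimulated baseline. Four times the plasmid need not give four times the effect, and two similar values both above stimulated vector would suggest an enhancement that has plateaued. If hHB has no effect, both doses should give about the same ratio as vector plus poly(I·C), while ratios below that control would suggest inhibition. The planned comparison should distinguish these outcomes.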